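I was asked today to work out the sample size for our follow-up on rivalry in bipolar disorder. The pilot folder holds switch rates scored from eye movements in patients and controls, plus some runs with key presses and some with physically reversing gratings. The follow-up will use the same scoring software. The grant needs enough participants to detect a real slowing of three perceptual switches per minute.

I can't simply combine three with the pilot's standard deviation. Three refers to perception, whereas that spread is in detector units. Eye-based scoring tends to lift slow switchers and pull down fast ones, however well it correlates with reports, so a real gap of three will probably register as less.

I'll fit measured = h × reference + f, where h is the fraction caught and f is false detections per minute. Since erratic key presses also reduce the slope, I'll verify it on the physical reversals. If the groups share coefficients and data quality, f cancels and my target becomes 3h, used with the raw standard deviation. Otherwise I'll predict each group's measured mean from its own line.

Required numbers scale as 1/h², so an h around 0.7 would roughly double the naive recruitment figure. I'll bootstrap pilot participants through the fit and power calculation to get a range.

I shouldn't count on a shorter filter rescuing this, because misses needn't favor brief percepts. Support for compression is limited, so our own fit should set the budget.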